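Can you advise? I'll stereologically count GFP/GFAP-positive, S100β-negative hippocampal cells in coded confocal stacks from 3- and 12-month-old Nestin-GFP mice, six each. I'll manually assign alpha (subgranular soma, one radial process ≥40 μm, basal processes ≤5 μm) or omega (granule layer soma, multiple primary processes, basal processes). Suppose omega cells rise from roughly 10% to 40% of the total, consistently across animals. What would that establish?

My first thought is whether sorting by eye could manufacture this shift. Borderline cells will exist, but the criteria are concrete and the stacks are coded. I would have to misclassify roughly a third of the non-omega cells, selectively in older mice, to get from 10% to 40%. Even if tissue appearance hints at age, that seems unlikely with such distinct morphologies.

Then I think about the denominator. The radial stem cell pool shrinks substantially with age. If it fell from an illustrative 10,000 cells to 2,500, an unchanged 1,000 omega cells would produce exactly these percentages. That is quite plausible, and it limits what I can say about mechanism, though the change in composition remains real. Stereology supplies the absolute numbers needed to check it.

I would conclude that the Nestin-GFP/GFAP-positive, S100β-negative population shifts markedly towards omega morphology between 3 and 12 months, and I would report absolute counts of both types per dentate gyrus alongside the proportions. The percentages alone would not show that omega cells increase in number, arise from alpha cells or divide less. Conversion would need lineage tracing or longitudinal imaging, and quiescence would need proliferation labelling.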